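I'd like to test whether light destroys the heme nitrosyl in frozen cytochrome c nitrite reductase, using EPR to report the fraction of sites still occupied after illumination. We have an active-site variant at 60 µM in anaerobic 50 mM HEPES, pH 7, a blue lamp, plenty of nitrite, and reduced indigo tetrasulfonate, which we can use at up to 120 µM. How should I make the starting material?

Consider what keeps your starting state populated before it is frozen. Its ligand can leave in the dark, and you have capped the reagent that restores it. Wherever a steady loss draws on a finite supply, repair eventually falls behind and the population settles well short of complete.

For you, each NO that escapes has to be replaced from nitrite at the dye's expense. With only two equivalents, half to two thirds of a leaky variant may lack the nitrosyl before the lamp is on, and you could credit those vacancies to light.

Reverse the loss by flooding the reduced sample with free NO. Incubate the enzyme with 2 mM nitrite and 120 µM dye for 30 minutes. Add DEANO to 1.8 mM from a 20 mM anaerobic stock in dilute NaOH, at pH 11 or higher, then leave it capped for an hour and freeze anaerobically. Don't trim the wait, since variants can fill very slowly, apparently at the pace of proximal ligand loss. Finally, double-integrate each tube's dark spectrum against Cu-EDTA near 100 K at nonsaturating power. You should find roughly one spin per active site, and that measured value is your baseline.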